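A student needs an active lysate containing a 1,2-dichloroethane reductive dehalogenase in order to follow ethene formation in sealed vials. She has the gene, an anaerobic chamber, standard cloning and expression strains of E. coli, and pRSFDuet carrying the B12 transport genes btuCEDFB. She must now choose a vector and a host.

Among ordinary strains, the first choice is DH5α with the gene under trc. It can give considerably more activity than BL21(DE3), even without extra B12 transport. The uptake plasmid should go in as well. Despite its T7 promoters and the host's lack of T7 polymerase, this high-copy helper can approximately double cobalt loading and activity, so it is no reason to select a DE3 strain. Because support comes from very few enzymes, confirm the choice by measuring ethene per amount of cells in both hosts, with the helper and with its empty vector.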